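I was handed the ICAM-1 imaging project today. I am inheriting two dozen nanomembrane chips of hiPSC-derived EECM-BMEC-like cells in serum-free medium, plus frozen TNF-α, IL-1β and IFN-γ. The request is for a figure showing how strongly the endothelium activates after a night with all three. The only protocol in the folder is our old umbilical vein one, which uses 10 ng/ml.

If I copy that dose, I may just be imaging survivors. These cells can activate at a thousandth of it, around 10 pg/ml each, with barriers mostly failing at 25 and cells disappearing by 50 to 100. Those numbers reflect only one line, so I need my own series. I will run untreated chips beside 1, 10, 25, 50 and 100 pg/ml. Next morning I will search every membrane for holes before fixing, then count nuclei. ICAM-1 brightness only tells me about activation once I know the layer is still there.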